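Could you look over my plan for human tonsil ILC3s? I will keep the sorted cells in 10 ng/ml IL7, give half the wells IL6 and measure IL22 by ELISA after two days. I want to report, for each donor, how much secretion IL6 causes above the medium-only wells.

Add vehicle and IL6 wells without IL7, using washed cells throughout. In mouse EL4 T cells, IL7 boosts IL6-induced IL22 while inducing none alone, so its contribution survives baseline subtraction. Whether human ILC3s behave this way is an open question.

For each donor, calculate IL22 per viable cell, then compare IL6 minus vehicle with both cytokines minus IL7 alone. If the cells stay healthy and these match, keep your design. If IL7 enlarges the effect, report both values. If the cells survive poorly without IL7, retain it and call the response conditional on IL7.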